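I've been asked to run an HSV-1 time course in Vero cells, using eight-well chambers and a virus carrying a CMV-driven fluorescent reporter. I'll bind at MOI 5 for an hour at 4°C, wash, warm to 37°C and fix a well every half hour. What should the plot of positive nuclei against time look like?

I'm controlling the beginning of a process but measuring an event several steps later. If the intervening steps take different times in different cells, a shared start won't give a shared finish.

Cold binding lines up entry, but expression remains scattered even when genomes enter nuclei together, probably because much of the variation arises there. So I expect a ramp over three hours or so, with the middle half of cells spanning nearly an hour. I could easily mistake each well for a single stage.

Since tighter entry is unlikely to help, I'll shift rapidly to 39°C and hold it, which narrows onset most. I'll also use MOI 20, which brings the median closer to the earliest cells, although 5 already infects nearly all. Because the CMV promoter responds to heat, I'll compare 37°C and 39°C using a native viral gene too.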